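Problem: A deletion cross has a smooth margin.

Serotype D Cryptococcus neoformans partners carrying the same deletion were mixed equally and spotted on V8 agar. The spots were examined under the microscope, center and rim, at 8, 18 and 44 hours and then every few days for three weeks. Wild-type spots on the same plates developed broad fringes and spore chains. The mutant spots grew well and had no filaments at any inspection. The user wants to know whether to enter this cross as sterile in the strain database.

Assessment: Ordinary spots are adequate for this decision.

Spot margins can mislead when a mutant does filament and its thin fringe is scored only after several days. A cross lacking a repressor can start by about 8 hours yet later look weaker than wild type. Deciding direction then requires early observations and counts from the sparse interior of a diluted mixture spread on V8-coated slides. That reversal rests mainly on one regulator, and results from other labs are mixed, so check slides against spots if you meet such a mutant.

Here, no filaments appeared anywhere, from the first hours onward. There was no early burst for a late reading to miss, so spread slides are unnecessary.

Action: Finish with the routine confirmation.

1. Streak the parents afresh and verify their genotypes and opposite mating types.
2. Mix equal cell numbers and spot the mutant pair beside the wild-type pair on the same batch of V8 agar.
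3. Cross each mutant with a wild-type partner as well. This shows whether one functional copy of the gene in the cross is enough.
4. Include a complemented cross, or independently made deletions, to tie the defect to the gene.
5. Incubate everything together at 26°C with matched lighting, and keep the plates from drying out.
6. Inspect for filaments, basidia and spore chains over the same period as before. Repeat any run in which the wild-type control fails.

Resolution: If the mutant pair again grows but makes no mating structures while the controls mate, enter it as sterile under these conditions. Record the medium, temperature, lighting and observation period, and state whether the defect requires both partners to carry the deletion. The entry should not name the blocked step, since a smooth spot does not distinguish failed cell fusion from failed filament growth afterward.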